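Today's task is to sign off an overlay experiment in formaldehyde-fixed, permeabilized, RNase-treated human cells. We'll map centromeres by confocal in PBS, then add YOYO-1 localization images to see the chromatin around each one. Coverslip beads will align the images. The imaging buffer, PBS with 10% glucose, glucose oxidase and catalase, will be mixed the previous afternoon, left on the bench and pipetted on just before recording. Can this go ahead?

Two pictures are being matched across a rapid change of medium. That only works if the specimen holds still internally, and fixed material doesn't always do so when conditions jump.

Is there a jump here? Yes, because the enzyme will have been making gluconic acid overnight. Fixed human nuclei taken straight to about pH 3.6 lose roughly 40% of their volume in ten minutes, even in almost pure water. The cause is unknown and I wouldn't rely on that exact figure for this buffer, but aged buffer brings the same abrupt acidification. Centromeres could shift while the beads stayed put, and I'd assign them the wrong chromatin.

I'll sign once the acid is made on the sample, since a descent over hours gives much less distortion and better localizations. We'll mix the buffer at the last moment, with 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, and seal the cells in it immediately. Then we'll wait three to five hours, watching a parallel sample approach pH 3.7. A second confocal stack will test whether the centromeres have moved.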